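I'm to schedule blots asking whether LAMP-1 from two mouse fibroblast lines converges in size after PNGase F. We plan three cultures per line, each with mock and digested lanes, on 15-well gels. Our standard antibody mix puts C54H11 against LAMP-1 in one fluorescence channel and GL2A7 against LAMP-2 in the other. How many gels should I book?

Each antibody will meet its target in two forms, and a detector proven on one can overlook another. Influenza primers validated on bird viruses can miss pig lineages, probably through poor matching.

Here GL2A7 could go blank after digestion, making LAMP-2 seem destroyed. Labs differ on this, so anyone wanting its core mass should check the clone and use an antibody validated on digests.

But my question concerns only LAMP-1. C54H11 detects that protein after digestion, and an empty LAMP-2 channel cannot move a band in the other one. Six cultures need twelve lanes and a ladder, so I'll book one gel and use the standard mix.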